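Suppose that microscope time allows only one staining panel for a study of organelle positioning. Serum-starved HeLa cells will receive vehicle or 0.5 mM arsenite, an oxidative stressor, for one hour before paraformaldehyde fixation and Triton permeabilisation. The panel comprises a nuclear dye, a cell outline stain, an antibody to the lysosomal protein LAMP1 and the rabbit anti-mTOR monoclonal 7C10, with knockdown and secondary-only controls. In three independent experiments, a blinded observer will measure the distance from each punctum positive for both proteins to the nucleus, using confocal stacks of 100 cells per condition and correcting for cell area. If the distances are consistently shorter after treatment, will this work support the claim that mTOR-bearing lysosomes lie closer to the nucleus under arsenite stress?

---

Serum starvation could leave us with little to measure if it drove mTOR off lysosomes. However, recruitment through the Rag GTPases depends mainly on amino acids, whereas growth factors act mainly on kinase activation. Removing serum leaves the medium's amino acids in place, so we should have double-positive puncta in both conditions. The 7C10 antibody detects this pool after paraformaldehyde and Triton, and the knockdown checks its specificity.

Arsenite at this dose also produces stress granules, which can recruit mTOR pathway components and often lie near the nucleus. If we scored mTOR alone, we might mistake granules for relocated lysosomes. But granules have no membrane and are not LAMP1 compartments, and we require both signals. Some will sit beside lysosomes within the optical resolution limit, but to dominate the result, those accidental overlaps would have to rival the genuine lysosomal pool. That seems unlikely in confocal stacks, where we can separate most objects that a projection would superimpose.

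Next, stressed cells may retract, drawing everything inward without any directed transport. A cell that loses a fifth of its area loses about a tenth of its radius, which could produce a convincing shift. The outline stain and area correction address exactly this, while blinding limits selective picking of puncta. Consistency across three independent experiments also guards against one unusual coverslip driving the difference.

Finally, shorter distances could arise because all lysosomes move inward, or because mTOR is gained on central lysosomes or lost from peripheral ones. We would need to separate these to claim selective transport, and we would need another readout to claim altered kinase activity. Yet in each case the lysosomes carrying mTOR do lie closer to the nucleus, which is all that we propose to say.

We can therefore be fairly confident that consistently shorter corrected distances would support the claim as worded. The single panel contains what this question needs, and we should go ahead as planned.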